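Splicing reporters are built to reveal which short sequences influence where RNA is cut. Each candidate is scored against a supposedly neutral insert, but if that insert harbours a suppressing motif, true suppressors score as having no effect.

Chemical extraction of rock has a similar weakness. Unweathered material, subtracted as background, can release a great deal, probably from freshly crushed surfaces, so estimates of weathering products come out low or even negative. Neither reference is a true zero.

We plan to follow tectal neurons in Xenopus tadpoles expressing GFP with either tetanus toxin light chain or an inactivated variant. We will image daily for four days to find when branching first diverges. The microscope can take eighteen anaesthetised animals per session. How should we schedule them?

This schedule also leans on a single treated comparator, which will absorb any effect that it shares with the treatment. Like the insert and the unweathered rock, the variant could narrow the gap, and small early changes would then be dated too late or missed.

In tadpoles this is conjecture. In one fly neuron, however, the inactivated toxin IMPTNT-V slightly alters branching, possibly through remaining activity, making it an unsafe sole baseline. Give each session six GFP-only, six variant and six toxin animals, interleaved. Because the variant's own effect could change with time, make all three pairwise comparisons on every day, and add batches if the intervals are wide.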